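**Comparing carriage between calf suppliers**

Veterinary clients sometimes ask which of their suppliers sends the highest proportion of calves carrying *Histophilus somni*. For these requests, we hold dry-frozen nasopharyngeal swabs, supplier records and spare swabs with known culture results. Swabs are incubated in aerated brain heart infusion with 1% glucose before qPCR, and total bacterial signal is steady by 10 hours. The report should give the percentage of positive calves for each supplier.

1. Establish the harvest time before counting carriers. *H. somni* can grow here despite its pure-culture CO₂ and supplement needs, but stopping when total growth ends may miss it.
2. Sample spare-swab broths at zero and two-hourly from 8 to at least 16 hours, because the expected 14-hour peak is only weakly established.
3. Plot *H. somni* qPCR separately for culture-positive and culture-negative swabs, because pooling can conceal the rise.
4. Harvest every supplier's samples when known positives peak and separate from negatives, so the percentages are comparable.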